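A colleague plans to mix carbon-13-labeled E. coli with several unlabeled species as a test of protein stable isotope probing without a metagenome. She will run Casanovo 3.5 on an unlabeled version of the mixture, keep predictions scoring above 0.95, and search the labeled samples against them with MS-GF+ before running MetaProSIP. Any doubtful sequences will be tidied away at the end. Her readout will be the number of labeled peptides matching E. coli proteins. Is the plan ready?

The plan needs one important change: raise the cutoff to 0.99 and apply it before the search.

A generous database looks safe because false discovery control is supposed to remove errors. In this kind of mixture, however, it contains variants with the same mass as reference peptides, and these can outscore the reference sequences and take their spectra. Such a spectrum may still count as labeled, but it no longer counts toward an E. coli peptide. The variants are probably sequencing errors, although that has not been proven. Removing them from the database returns the spectra to the E. coli sequences.

She should proceed as follows.

1. Run Casanovo on the unlabeled mixture, as planned. Source material should contain at most 5% carbon-13, since de novo sequencing fails on peptides containing 25–99%.
2. Keep only predictions scoring above 0.99, and build the database from them.
3. Search the samples with MS-GF+ at a 1% spectrum-level false discovery rate.
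4. Pass the identifications to MetaProSIP to measure labeling.
5. Match the labeled peptides to the reference proteins and count them.

The second step matters most. Some useful peptides will fall below the cutoff, but she can expect a net gain of about a tenth in labeled reference-matching peptides compared with 0.95.

Tidying up at the end is no substitute. If only the top match for each spectrum is saved, deleting a variant leaves nothing to take its place. Whether rescoring could recover the displaced peptide is unsettled, so the plan should not depend on it. For the same reason that deletion falls short, trimming a 0.95 results table to entries above 0.99 would show the losses and miss the reassigned spectra.

She should build the database above 0.99 and run the search against that file.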